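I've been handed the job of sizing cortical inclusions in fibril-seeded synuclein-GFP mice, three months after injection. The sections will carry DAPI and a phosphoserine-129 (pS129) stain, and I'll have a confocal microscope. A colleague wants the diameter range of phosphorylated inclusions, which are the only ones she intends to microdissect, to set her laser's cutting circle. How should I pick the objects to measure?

The obvious choice is GFP plus pS129, which lets a marker decide membership. Such rules can shed the most abnormal cells. Microglia that develop without the actin regulator Arp2/3 include a subset low in the identifying protein CD11b, for unproven reasons, so routine selection risks dropping them.

For that to mislead me, though, the marker must be standing in for some wider population. It would be if I were counting deaths. Inclusions without pS129 often accompany pyknotic nuclei, so I'd then select on GFP morphology, read pS129 later, and distinguish astrocytes, which far outlive affected neurons.

Here the phosphorylated inclusions are the whole population of interest. An unstained one will never be cut, so its diameter is irrelevant. I'll threshold against unseeded transgenic tissue, take compact GFP objects positive for pS129, and send her their diameters.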